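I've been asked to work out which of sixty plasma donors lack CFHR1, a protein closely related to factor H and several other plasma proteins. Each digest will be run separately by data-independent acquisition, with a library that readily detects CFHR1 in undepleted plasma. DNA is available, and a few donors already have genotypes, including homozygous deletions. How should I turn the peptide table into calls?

Albumin masking the target is the familiar objection, but this method already sees CFHR1 without depletion. The harder part is proving a negative among molecules that look much alike. A sensitive measurement may attach the target's name to residue from an earlier sample or to a near twin, so being detected and being there can come apart.

In conventional shotgun runs, samples without a gene can yield several of its unique peptides, though those explanations remain unproven. I suspect the same could happen with this acquisition mode, with factor H as the abundant near twin. A two-peptide rule would then undercount deficient donors, and a zero-peptide rule might find none. The known deletions will tell me whether it happens here.

I'll base the calls on completeness and intensity together. After discarding every peptide shared with a relative, I must check that enough remain to span the distinguishable sequence, which may be short for CFHR1. The residues they cover in at least one donor will be my scorable region. I'll plot each donor's percentage coverage against the mean intensity of non-overlapping exclusive peptides, and check that factor H doesn't drop in the low samples.

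Given two clear groups, I'll score strong, nearly complete signal as present and scattered traces as probably absent, leaving the rest undecided. Given a continuum, I'll report abundance. If known deletions look almost fully covered, as negatives can in mixed tandem mass tag batches, coverage is of no use and I'll compare intensities against theirs. Then I'll send DNA from representative donors in each group for confirmation.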